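Delete a gene with the mouse driver Aldh1l1-CreERT2, see a change in the tongue, and you might hurry to credit astrocytes, the cells for which that driver is famous. But it can also act in the Schwann cells that wrap the tongue's own nerves. The effect could have begun there.

Now take CD4. Antibody panels designed for mice assume that B cells lack it. In rat spleen, most B cells of the marginal zone carry it, so calling every CD4-positive lymphocyte a T cell gives too many T cells. Both markers seemed exclusive only because the original survey had limits.

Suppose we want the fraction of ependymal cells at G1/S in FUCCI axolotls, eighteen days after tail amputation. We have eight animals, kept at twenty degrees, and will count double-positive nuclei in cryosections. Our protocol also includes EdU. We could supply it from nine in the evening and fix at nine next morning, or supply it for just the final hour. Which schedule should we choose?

Notice that we are again letting one marker rule decide who gets counted, so any unexamined group that meets it will enlarge the total. Read the two colours as CD4, the G1/S cells as T cells, and cells nearing mitosis as those B cells. Our G1/S estimate could come out too high. Unlike B cells, though, these intruders belong to the same lineage, so we must distinguish them by their past.

Axolotl FUCCI can be double-positive twice per cycle, at G1/S and again at G2/M through mitosis. Other groups' findings are mixed, so check it. One hour of EdU leaves both populations largely unlabelled, because neither is detectably replicating. Choose overnight, which outlasts the roughly nine hours of G2 plus mitosis. Make sure that mitoses carry label and that mVenus-only nuclei essentially don't. Call labelled double-positives G2/M, and report the unlabelled ones, divided by all ependymal nuclei, as G1/S.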